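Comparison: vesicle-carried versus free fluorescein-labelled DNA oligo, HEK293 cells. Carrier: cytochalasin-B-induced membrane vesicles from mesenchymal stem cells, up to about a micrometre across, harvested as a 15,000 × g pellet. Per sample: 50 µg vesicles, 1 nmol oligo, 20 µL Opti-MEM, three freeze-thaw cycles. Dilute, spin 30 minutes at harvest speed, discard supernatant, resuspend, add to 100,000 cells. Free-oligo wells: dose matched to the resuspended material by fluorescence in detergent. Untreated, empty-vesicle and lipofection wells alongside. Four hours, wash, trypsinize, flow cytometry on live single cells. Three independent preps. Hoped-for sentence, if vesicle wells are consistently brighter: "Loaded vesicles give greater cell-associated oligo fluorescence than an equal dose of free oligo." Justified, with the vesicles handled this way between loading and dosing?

Let's follow the material from the freezer to the cells. Pelleting works at harvest because these vesicles are large, but after three freeze-thaw cycles some may have broken into pieces too small to come down, and some oligo may have leaked. That would be serious if the free dose were matched to the starting nanomole. But you match it to what's actually resuspended, so anything discarded drops out of the comparison. Poor recovery would cost you signal without favouring the vesicles.

What about free oligo left with the pellet, or leaking out afterwards? It counts towards the measured dose and then behaves like the free control, which should narrow the gap. Packed fluorescein could self-quench and make you underestimate the vesicle dose, but detergent releases it before you measure. Quenching in acidic endosomes could affect the cell signal, though you're claiming fluorescence rather than a number of molecules.

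Freezing and pelleting could also produce fused vesicles or clumps that settle onto cells, and washing and trypsin may not remove them all. That would undermine a claim of encapsulation, uptake or cytosolic delivery. Your sentence, though, compares the loaded preparation with free oligo and says "cell-associated", which includes material stuck to the surface.

Could the brightness come from something other than oligo on cells? The empty-vesicle wells reveal any added autofluorescence. Loose vesicles of a micrometre or less are far smaller than HEK293 cells and should fall outside the cell gate, while live, single-cell gating removes dead cells that soak up oligo. Three independent preps then test whether the difference survives variation in loading.

So the handling may change how much material you recover and what form it takes, but the dose is measured afterwards and the wording claims only what the cytometer sees. If the vesicle wells are consistently brighter, beyond the empty-vesicle background, the sentence is justified. I'd run it as planned.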